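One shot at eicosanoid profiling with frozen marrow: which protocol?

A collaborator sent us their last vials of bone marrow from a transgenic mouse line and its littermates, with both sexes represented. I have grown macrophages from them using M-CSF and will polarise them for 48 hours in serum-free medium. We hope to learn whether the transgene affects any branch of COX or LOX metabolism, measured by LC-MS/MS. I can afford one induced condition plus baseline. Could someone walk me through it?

A macrophage's measured mediator output shows only what its stimulus managed to elicit. For polarised mouse marrow cultures, the usual ionophore treatment (A23187, 2.5 µM, 15 minutes) can fall well short of capacity. Medium conditioned by Staphylococcus aureus generally elicits more from COX and from the 5-, 12- and 15-LOX branches, so it is the safer use of scarce cells. Sustained activation by secreted factors might explain this, though that is unproven.

1. Secure enough sterile conditioned medium to cover every sample from one preparation. It can be supplied ready-made or prepared under biosafety level 2 containment from a laboratory strain (brain heart infusion broth, 18 hours, 37 °C, shaking), cleared at 3,400 × g for 10 minutes and filtered through 0.22 µm.
2. Rehearse on ordinary wild-type cells. The evidence is slim and other labs have had mixed outcomes, so confirm that it works in your hands.
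3. Once polarisation ends, switch the six-well cultures to PBS with 1 mM calcium chloride, using 1.5 mL per well.
4. Dose at 1% v/v, which is 15 µL, and allow 3 hours at 37 °C. Baseline wells for every phenotype get the same volume of uninoculated broth. Also run the stimulus without cells.
5. Move the liquid into 3 mL ice-cold methanol carrying your deuterated standards. Test cell viability and save the monolayer for a protein assay.
6. Leave the tubes at −20 °C for longer than 2 hours, then spin, acidify and perform C18 extraction.
7. Normalise to protein and divide induced by baseline values, class by class. If the rehearsal gives little increase or damages the cells, optimise concentration and time.

Stratify your genotype comparison by sex. Female cells can make around three to five times as much in total, which could easily masquerade as a transgene effect.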